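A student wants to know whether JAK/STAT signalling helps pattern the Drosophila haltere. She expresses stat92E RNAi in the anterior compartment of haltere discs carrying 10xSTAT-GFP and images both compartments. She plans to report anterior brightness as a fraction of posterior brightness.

**Why might her denominator mislead?**
In wing discs, JAK/STAT restrains production of its ligand, Unpaired. Anterior knockdown releases extra ligand, stimulating posterior cells enough to alter their fate. Her ratio could therefore overstate the inhibition.

**How can she tell whether halteres behave likewise?**
She should compare each compartment with its counterpart in separate control discs, and look for increased anterior upd by in situ hybridization.

**Which inhibitor should spare the neighbours?**
Domeless lacking its intracellular domain should, because it captures ligand while blocking signalling. Its block may be weaker.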